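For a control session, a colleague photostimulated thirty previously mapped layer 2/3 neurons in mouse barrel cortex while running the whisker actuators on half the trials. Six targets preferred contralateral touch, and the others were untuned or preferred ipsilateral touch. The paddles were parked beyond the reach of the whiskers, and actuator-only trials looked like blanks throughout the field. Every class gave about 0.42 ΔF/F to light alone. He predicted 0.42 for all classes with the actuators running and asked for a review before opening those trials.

His prediction is sound. Tuning would matter if the light arrived during real whisker input, which recruits inhibition in the local network. Under those conditions, well-driven cells reach about the sum of their separate responses, while untuned and oppositely tuned cells fall roughly 0.1 ΔF/F below theirs.

Here the paddles never touch a whisker, and running them evokes no detectable response in the field. There is no whisker-driven volley to recruit that inhibition. The labels from the earlier mapping describe how the cells respond to touch, and they give no reason to lower anyone's expected response in this session.

He can use ordinary addition for all thirty targets. The light response of 0.42 plus an actuator response of zero gives 0.42. He should then extract the remaining trials with the same baseline and response windows, subtract each cell's light-only mean from its mean with the actuators running, and report the average difference with its uncertainty. Pooling the classes is appropriate, and the analysis can go ahead as he planned.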